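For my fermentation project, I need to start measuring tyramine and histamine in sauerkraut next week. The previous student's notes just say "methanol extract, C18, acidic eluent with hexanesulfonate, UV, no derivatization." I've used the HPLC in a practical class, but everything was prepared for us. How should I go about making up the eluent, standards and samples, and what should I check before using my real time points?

I'd start with these conditions and prove them on spare sauerkraut, ideally after checking the instrument for the student's saved method.

1. Dissolve 2.72 g potassium dihydrogen phosphate and 0.94 g anhydrous sodium hexanesulfonate per litre of water (20 and 5 mM). Adjust to pH 3.0 with phosphoric acid, filter, and mix 90:10 with methanol.
2. Equilibrate for an hour at 1 mL/min and 30 °C, assuming a 4.6 mm column. Inject 10 µL, monitoring histamine at 210 nm and tyramine at 222 and 275 nm.
3. Make 1 mg/mL stocks in 0.1 M HCl, correcting for salt form. Dilute in eluent to 1 to 50 mg/L.
4. Homogenize 5 g sauerkraut with methanol, make up to 25 mL and centrifuge. Dilute fivefold with the aqueous buffer and filter, because strong methanol distorts early peaks. Here, 1 mg/L corresponds to 25 mg/kg. For lower levels, evaporate and redissolve in eluent instead.
5. Check for clean blanks, linear calibration, area RSD below 2% and spike recoveries around 80 to 120%.
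6. Afterwards, flush with 10% methanol in water, then 80%.

Histamine is the likeliest difficulty, since much else absorbs at 210 nm. If it overlaps other peaks, reduce the methanol, then fall back on cation exchange cleanup or dansyl derivatization. Freeze your time points in aliquots until the checks pass.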